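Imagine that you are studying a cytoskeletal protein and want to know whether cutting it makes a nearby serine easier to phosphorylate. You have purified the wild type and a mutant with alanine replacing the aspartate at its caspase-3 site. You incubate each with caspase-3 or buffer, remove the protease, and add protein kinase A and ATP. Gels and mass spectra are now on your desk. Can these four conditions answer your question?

They can, and it is worth seeing why. A cleavage-site mutant becomes suspect when the enzyme that cuts also makes the modification you are measuring. O-GlcNAc transferase does both to HCF-1. Replace the glutamate at that cleavage site and the enzyme binds more tightly, while nearby glycosylation falls, probably because the enzyme is stuck. In that setting you would block cleavage by disrupting docking, and confirm by deleting the site.

Now look at who does the work in our tubes. The caspase cuts, and the kinase phosphorylates. The caspase has even left before the kinase arrives. Blocking the cut cannot strand the kinase at a site it was trying to cleave, so we use the ordinary point mutant.

Start with the gels. Confirm that caspase treatment cut most of the wild type, that the mutant stayed whole, and that equal amounts of substrate entered the kinase reactions. Use a time point before phosphorylation levels off, since a finished reaction can hide a difference in rate.

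Next, pick a peptide that contains your serine but includes neither the cut nor the mutation. Check that the fragment ions place the phosphate on that serine. Divide the phosphorylated signal by the sum of the phosphorylated and unmodified signals. The two forms may ionize differently, so treat this as a relative measure.

Then compare the two buffer controls. If they agree, the substitution has not itself changed phosphorylation. Finally, compare caspase with buffer for each protein, repeating the experiment independently to learn how much the values scatter.

If phosphorylation rises only in the cleaved wild type, you can conclude that cutting promotes it. If all four conditions agree, cutting has no detectable effect on that serine under these conditions.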